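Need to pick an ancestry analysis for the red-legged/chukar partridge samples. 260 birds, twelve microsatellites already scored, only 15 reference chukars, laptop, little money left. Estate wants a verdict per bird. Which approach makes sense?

I'd run Structure on the microsatellites you already have, since it's free and will finish overnight on a laptop. Use the admixture model at K = 2, with 100,000 burn-in steps, 500,000 iterations and ten replicates. Because unequal samples bias ancestry estimates, infer a separate alpha for each cluster, starting at 0.5, and compare correlated and independent allele frequencies. Include trusted pure red-legs if you can, and turn on 90% credible intervals.

Set your cutoffs by simulating pure birds, F1s and backcrosses with hybridize in the R package adegenet and analysing them the same way. A red-legged ancestry of 0.90 to 0.95 is a usual starting point. With twelve loci, chance allele sharing can mimic mixed ancestry, so check that your birds are flagged clearly more often than simulated pure ones. Fifteen chukars are workable for species this distinct, though the simulated accuracy will be optimistic.

Give the estate one of three verdicts per bird: probable hybrid, no chukar ancestry detected, or uncertain where the interval spans your cutoff or analyses disagree. Avoid "pure", because even twelve fully diagnostic loci would miss about one in five third-generation backcrosses.

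NewHybrids can help if they need F1s distinguished from recent backcrosses, but it may call more pure birds hybrids, so test it on the same simulations. For a second opinion in seconds, use snapclust. Spend any remaining money on diagnostic SNPs for the birds they intend to breed from and a few probable hybrids, to confirm those calls.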